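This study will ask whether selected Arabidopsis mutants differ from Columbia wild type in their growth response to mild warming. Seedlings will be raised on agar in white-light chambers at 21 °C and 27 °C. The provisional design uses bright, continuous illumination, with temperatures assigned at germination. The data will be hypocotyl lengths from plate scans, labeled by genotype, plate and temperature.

The difference in length between warm and cool seedlings depends jointly on light intensity, day length and when warming begins. With warming from germination, bright continuous light or bright long days nearly eliminate it. In continuous light, much of this suppression comes from the photoreceptor CRY1. The provisional design could therefore hide real defects, so we will settle conditions before comparing genotypes.

First, we will pilot wild type at both temperatures with our own lamps, schedule and day length, at the usual intensity and at 10 μmol m⁻² s⁻¹.

Second, we will calculate percent increase as 100 × (mean warm length − mean cool length) / mean cool length. After four days of continuous light, we expect roughly 150% at an intensity of 10 and 20% at 100, although our lamp spectrum may shift these values.

Third, we will retain the usual intensity if its response is strong, and otherwise adopt 10 as a working value, without claiming it is optimal.

Fourth, if the response is weak but bright light is required, we will repeat the pilot on another regime. One choice is 8-hour days, where seven days at 150 should give about 200% over 22 °C controls. The other is continuous light at 100, with four days at 21 °C before half the plates spend four more at 27 °C. Warm seedlings then approach four times control length.

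Fifth, we will compare each mutant with wild type grown alongside it, reporting absolute lengths with every percentage, since a tall cool baseline can lower a percentage by itself. We will include *cry1* if any conclusion depends on that receptor.

All genotypes will be tested under the one regime selected by the pilot, and our conclusions about them will be limited to that regime.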